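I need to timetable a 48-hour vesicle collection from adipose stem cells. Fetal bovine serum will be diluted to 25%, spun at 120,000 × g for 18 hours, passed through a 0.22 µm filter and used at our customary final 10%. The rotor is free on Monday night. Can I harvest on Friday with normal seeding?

Clearing particles from a supplement can also remove what drives growth, which would upset the timetable. That happens with 100 kDa ultrafiltration, where so much protein stays behind that viable stem cells can slow down. It's the reason to prefer PEG precipitation to those membranes.

A loss that severe needs pores fine enough to retain proteins, however. Our filter merely sterilises, and proteins pass through it. The depletion comes from ultracentrifugation, which leaves about half the protein and can preserve growth at both 5% and 10%.

I'll seed at normal density and start the spin on Monday, finish the medium on Tuesday, wash and refeed on Wednesday, and harvest on Friday.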